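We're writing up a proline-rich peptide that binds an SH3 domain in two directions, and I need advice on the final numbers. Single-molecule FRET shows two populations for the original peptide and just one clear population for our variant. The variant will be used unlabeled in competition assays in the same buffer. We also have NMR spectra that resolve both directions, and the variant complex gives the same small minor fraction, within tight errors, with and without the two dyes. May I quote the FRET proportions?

You may. FRET proportions fail to transfer when a dye selectively weakens one binding direction, so that a variant appears more selective than it is unlabeled. Seeing both populations with the original peptide would not exclude that. Your NMR comparison does, because it measures the variant itself, with and without dyes, through an independent signal.

Finish the analysis in the normal way. Retain molecules with both dyes active, and apply your background, crosstalk and detection corrections. Fit the original peptide's histogram with two components, then use those peak shapes to guide the variant's fit. Each proportion is its component's area divided by the summed areas. Resample molecules to obtain confidence intervals, and check agreement between preparations.

If FRET cannot distinguish the minor component from baseline, quote an upper bound for it. Describe the variant as strongly favoring one direction, since NMR still detects a little of the other. Include the paired spectra as support for applying the proportions to unlabeled peptide, and proceed with the competition assays.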